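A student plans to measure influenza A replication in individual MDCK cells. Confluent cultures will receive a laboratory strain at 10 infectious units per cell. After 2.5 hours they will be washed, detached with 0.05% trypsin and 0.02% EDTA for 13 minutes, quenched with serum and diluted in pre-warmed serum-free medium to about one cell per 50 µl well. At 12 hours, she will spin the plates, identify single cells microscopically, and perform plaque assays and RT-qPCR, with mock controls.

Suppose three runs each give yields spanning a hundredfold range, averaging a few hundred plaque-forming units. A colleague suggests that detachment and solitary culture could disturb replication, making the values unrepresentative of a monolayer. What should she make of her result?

An isolated cell differs from one in a monolayer in having been trypsinized and deprived of neighbours. These effects need not cancel between wells, because some cells may tolerate handling better than others. However, attachment, entry and the start of infection occur in the intact monolayer. The trypsin exposure is ordinary for MDCK cells, is quenched, and is followed by over nine hours in warm medium. MDCK cells can support influenza replication without cell contacts, and a few hundred infectious units per cell indicates substantial production. Handling could shift the mean modestly, but creating the whole spread would require it to suppress some intact cells by tens of times while sparing others, in every run. Nothing here suggests an effect that large.

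Plaque counting also adds proportionally more noise to low yields than to high ones. A count of ten has roughly 30% sampling error, so the exact lower limit is uncertain, but this cannot turn similar yields into a hundredfold range. Any constant plating inefficiency would lower the mean while preserving the ratios between cells.

She should take the result as good evidence that individual cells differ widely in infectious output by 12 hours, averaging a few hundred plaque-forming units under her conditions. The colleague's concern is unlikely to overturn that finding. If she also wants to quote the mean as a monolayer yield, she can compare it with yield per cell from a parallel monolayer washed at 2.5 hours and harvested at 12 hours in the same medium.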